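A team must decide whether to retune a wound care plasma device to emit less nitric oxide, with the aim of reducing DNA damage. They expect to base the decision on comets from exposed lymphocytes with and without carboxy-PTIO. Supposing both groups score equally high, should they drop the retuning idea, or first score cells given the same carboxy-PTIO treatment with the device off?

Score the device-off cells first. Damage with scavenger reflects both the remaining plasma injury and any injury from pretreatment. Equal scores can therefore mean either no protection or protection hidden by added damage. Carboxy-PTIO protects plasmid, but applied in distilled water it can alone give embedded lymphocytes roughly 60% damage. Laboratories' findings differ, so the team needs its own matched, unexposed control. If that is clean, they can let the comparison guide retuning. If it is high or unavailable, they should mark nitric oxide's cellular role as undetermined and keep the retuning option open.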